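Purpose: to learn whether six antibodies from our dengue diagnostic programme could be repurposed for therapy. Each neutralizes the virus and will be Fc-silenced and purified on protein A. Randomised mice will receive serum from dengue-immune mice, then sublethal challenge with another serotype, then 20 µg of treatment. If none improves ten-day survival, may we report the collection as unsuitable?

Reviewer's comments. The obstacle in this test is a laboratory version of the one met in practice. Where the two differ in composition, a negative result may apply only to the laboratory version. Here the obstacle is a mouse antibody repertoire, which your treatments probably must outcompete. Sparse evidence indicates that it can defeat candidates that protect against human serum, so the report could close the project wrongly. That decision needs human enhancing serum.

1. Source primary-infection sera from two or more donors, excluding the challenge serotype.
2. Rank the antibodies by suppression of each serum's peak enhancement on K562 cells, which is more informative across epitopes than avidity or neutralization. Reject none yet.
3. Establish each serum's dose in a mouse pilot.
4. Test all six beside nonbinding and protective controls, and judge suitability on these animals.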